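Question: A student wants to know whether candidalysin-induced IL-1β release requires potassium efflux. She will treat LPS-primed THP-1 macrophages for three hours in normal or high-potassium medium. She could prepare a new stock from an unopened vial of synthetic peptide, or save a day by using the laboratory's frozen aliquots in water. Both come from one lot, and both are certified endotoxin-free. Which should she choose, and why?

Model answer: Endotoxin in a shared reagent is the obvious fear, but both sources are certified free of it.

The important difference is that one commits a hydrophobic material to an aqueous solvent. Whatever fails to dissolve is counted in the dose without being fully available, and may stimulate cells as a solid.

Here the solid would be peptide, taken up by macrophages. Particles can activate NLRP3 through potassium efflux, so high potassium might suppress IL-1β and suggest a requirement that dissolved peptide doesn't have.

She should open the vial, because candidalysin in water can be largely a suspension, with reduced activity and probably artefactual NLRP3 dependence. Adding up to 10% DMSO afterwards doesn't reliably clear it. She should dissolve the powder directly in neat DMSO at 1 mM, match wells at 1% DMSO, and pilot 0.1–10 µM for IL-1β and LDH, expecting a useful dose around 1 µM or lower. Since laboratories disagree about this effect, she should inspect both preparations at 200× and include an old aliquot for comparison. Potassium dependence seen only with particles shouldn't be assigned to the dissolved peptide.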